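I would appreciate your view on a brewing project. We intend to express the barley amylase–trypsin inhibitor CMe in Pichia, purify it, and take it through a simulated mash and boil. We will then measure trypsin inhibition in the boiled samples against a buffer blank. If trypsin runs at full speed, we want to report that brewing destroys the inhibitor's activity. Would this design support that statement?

Your only inhibitor sample is a recombinant protein measured after boiling, so nothing shows that it was active beforehand. Full-speed trypsin would not support your claim.

The related wheat proteins 0.19, CM1 and CM3 lack activity against commercial trypsin and α-amylase when made in Pichia SuperMan5, probably through misfolding. Whether your barley protein shares that problem is something to check.

Titrate fresh, unheated CMe alongside a native barley inhibitor preparation. Add matched buffer and a mock purification to exclude inhibition from other ingredients. If CMe inhibits dose-dependently and those controls do not, retain the assay and confirm that deliberate damage reduces the response. If both preparations fail, troubleshoot the assay, the trypsin source and the native material.

If only the native preparation works, look for helix by circular dichroism. Very little would point to misfolding. Substituting α-glucosidase would not help here, because your claim concerns trypsin.

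Run the mash and boil on material that demonstrably inhibits trypsin, and report the loss relative to an unheated portion of that same material.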